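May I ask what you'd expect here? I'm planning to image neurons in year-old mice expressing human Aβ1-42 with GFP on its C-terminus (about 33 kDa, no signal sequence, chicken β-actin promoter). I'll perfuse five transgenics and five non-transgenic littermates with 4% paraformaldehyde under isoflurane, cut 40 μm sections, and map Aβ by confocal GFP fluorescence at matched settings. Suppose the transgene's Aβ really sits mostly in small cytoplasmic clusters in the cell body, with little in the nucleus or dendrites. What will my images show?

I'd expect small, bright green puncta in the cytoplasm of neuronal cell bodies in your transgenics, with largely dark nuclei and little signal along the dendrites. The littermates should lack that GFP pattern, showing only the background autofluorescence of year-old brain, including some lipofuscin granules, which both groups will share and which glow across several channels.

Since you're detecting the tag, I do ask myself whether it stays attached. If a protease released much of the GFP, you would be mapping a soluble 27 kDa protein that spreads through the cytoplasm, enters the nucleus and fills dendrites, wherever the Aβ happened to be. γ-Secretase comes to mind because it generates the C-terminus of Aβ, just where your GFP is joined. But it cuts substrates anchored across a membrane, within the bilayer. Your fusion has no signal sequence and lacks the full transmembrane segment of APP, so it is made in the cytosol and isn't presented to the enzyme that way. Some other protease would have to clip a substantial share of the molecules and spare the GFP, and nothing about this construct gives me reason to expect that. A little clipping would only add a faint haze behind the concentrated clusters.

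Paraformaldehyde perfusion should hold those clusters in place and preserve enough fluorescence, and confocal sectioning through 40 μm tissue will readily distinguish cytoplasm from nucleus. Your images should reflect the distribution you describe.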